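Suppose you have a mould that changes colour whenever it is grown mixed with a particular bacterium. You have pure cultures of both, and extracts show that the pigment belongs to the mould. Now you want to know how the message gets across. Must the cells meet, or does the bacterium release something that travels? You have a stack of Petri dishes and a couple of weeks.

Your most important decision is where to put the food. Leave carbon and nitrogen sources out of the agar that fills the dish, using only a buffered salts base. Punch two holes, each 15 mm across, and refill each with the nutrient agar that one organism likes. Inoculate there, varying the spacing between dishes. The mould creeps outward as a thin veil, and in that veil you look for colour facing the bacterium before the colonies meet.

Why not feed the whole dish? Because even ordinary minimal medium gives growth so dense that you can hardly see a response. The likely explanation is that a limited supply of inducer is divided among too many cells, although nutrients may also act directly. This advice rests on observations of a single species pair, so compare both layouts with yours.

Grow the mould alone as well, to check that it spreads and that starvation does not colour it. Then test sterile-filtered bacterial supernatant to rule out hidden contact, and identify the products by LC-MS. And when the colour disappoints you, try less mould first.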